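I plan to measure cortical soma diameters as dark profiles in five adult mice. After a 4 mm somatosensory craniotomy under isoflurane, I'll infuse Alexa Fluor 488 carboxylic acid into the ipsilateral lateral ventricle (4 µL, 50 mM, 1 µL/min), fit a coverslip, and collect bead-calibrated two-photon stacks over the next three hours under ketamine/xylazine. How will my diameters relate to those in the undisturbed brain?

Let's start with what makes the image. The dye stays outside intact cells, so we measure the space from which it is excluded. Blood vessels also look dark, but we can recognise them as tubes through the stack. Cells with damaged membranes fill and lose their shadows. If dye never arrived, we would see a uniformly dim field, which we could not mistake for somata of the wrong size.

Could clearance leave us with that dim field? We inject 200 nmol, which spread through roughly 100–150 µL of cerebrospinal and interstitial fluid would exceed 1 mM. Cortical delivery will be uneven and much will drain away, but even a few percent of that is readily imaged. Clearance from tissue takes hours, so we expect some fading with usable contrast. Fading also leaves the half-height position of an edge essentially unchanged.

Could the concentrated dye shrink the cells? With counterions we add roughly 0.6–0.8 µosmol to a brain containing about 100 µosmol. That is under 1% overall, although briefly more near the ventricle. A 5% fall in diameter needs about a 14% loss of volume, far beyond what this load should sustain in cortex.

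We also have an anaesthetised brain, and ketamine/xylazine may enlarge the extracellular space. Even if cells gave up a tenth of their volume, diameter would fall only about 3.5%, or half a micrometre on a 15 µm soma. That is comparable to our uncertainty in placing the edges.

We should therefore get diameters close to those in the undisturbed brain, to within roughly a micrometre, with labelling that lasts the session. We would measure in the imaging plane at each soma's widest section, using local half-height edges in undamaged tissue. Comparing the same cells early and late will show any drift.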